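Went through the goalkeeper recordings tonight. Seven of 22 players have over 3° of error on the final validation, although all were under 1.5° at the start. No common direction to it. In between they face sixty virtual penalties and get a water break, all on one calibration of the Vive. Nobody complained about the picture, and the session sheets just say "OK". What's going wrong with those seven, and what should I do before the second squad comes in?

The headset has most likely moved since calibration, either during saves or when players lifted it to drink. The picture can stay sharp despite this. Check gaze on the stationary ball before each kick: a jump after the break suggests handling, while creep or jumps after saves suggest slippage.

For the second squad:

1. Tighten the top strap and rear dial, support the cable, and dry the face pad at the break.
2. Recalibrate after the break and any adjustment, and log both.
3. Validate every ten penalties, record the error in degrees, and refit and recalibrate above 1.5°.

Rehearse with someone making vigorous saves, and shorten the blocks if it still slips. For the seven, keep trials from before any clear shift, and otherwise drop them from fine gaze analyses.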